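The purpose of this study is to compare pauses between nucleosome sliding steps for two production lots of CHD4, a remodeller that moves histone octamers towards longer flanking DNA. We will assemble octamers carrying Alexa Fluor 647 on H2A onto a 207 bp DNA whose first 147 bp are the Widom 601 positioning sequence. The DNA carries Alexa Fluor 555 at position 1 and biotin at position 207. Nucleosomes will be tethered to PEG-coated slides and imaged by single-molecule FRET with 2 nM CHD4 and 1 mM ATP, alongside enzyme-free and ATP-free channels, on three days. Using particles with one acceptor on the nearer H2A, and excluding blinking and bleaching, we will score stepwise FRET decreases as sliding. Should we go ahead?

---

Your construct places the octamer at one end of the DNA, with no flank beside the donor and 60 bp on the biotin side. CHD4 should therefore move it towards the biotin, pushing the labelled end out and away from the nearer H2A. FRET should fall as sliding proceeds, and selecting particles with one proximal acceptor removes the ambiguity of having two H2A copies. The signal will lose sensitivity once the end has moved far out, but both lots share that window.

The surface could conceivably obstruct the enzyme, since the octamer moves towards the tether. However, 60 bp at 0.34 nm each gives about 20 nm of DNA, plus the flexible linkage, and the early steps you can resolve use only part of it. PEG limits sticking, and the geometry is identical for both lots.

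FRET could also fall without sliding, through DNA breathing, CHD4 binding or dye failure. Spontaneous breathing is brief and reversible, and would appear in your enzyme-free channel. Changes caused by binding alone would appear without ATP. Neither readily produces a sustained, ATP-dependent staircase, and you already exclude blinking and bleaching. Bleaching does cut long pauses short, but under the same imaging conditions it will not create a difference between equivalent lots.

Finally, the lots might contain different fractions of active enzyme at a nominal 2 nM. If pauses include waiting for CHD4 to bind, the less active lot would pause longer, but that is a real difference between the preparations and belongs in your comparison. ATP depletion should not distort it, because 1 mM is a 500,000-fold excess over enzyme, and your three days will show how any gap compares with ordinary daily variation.

Yes, go ahead as planned. I am fairly confident that the labelling geometry and controls support scoring these decreases as sliding and comparing the pauses between your lots.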